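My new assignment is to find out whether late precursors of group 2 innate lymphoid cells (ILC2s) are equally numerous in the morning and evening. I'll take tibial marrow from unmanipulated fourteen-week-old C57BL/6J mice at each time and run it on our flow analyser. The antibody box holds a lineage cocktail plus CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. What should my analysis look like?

Ordinarily I'd begin with α4β7⁺ progenitors, but that would leave my counts short. Late ILC2 precursors in resting adult C57BL/6J marrow are dim for this integrin, and only some clear the gate. I can't correct for it afterwards with a borrowed number, since the share lost hasn't been pinned down.

I'll work from live, lineage-negative singlets to CD127⁺ CD135⁻, then ST2⁻ IL18Rα⁺, and finally PD-1⁻ IL17RB⁺. ST2 gets the job of removing ILC2s, as CD25 would let roughly a twentieth of the ST2⁺ ones through. I'll still record α4β7.

What would persuade me to gate on it? I'd need marrow from a few mice, with controls each missing one antibody to show background. The uncommitted progenitors, PD-1⁺ IL17RB⁻ on my last plot, should be α4β7-bright; if they aren't, my stain needs fixing first. Then I'd tally late precursors with and without my intended threshold, and accept it only if very few dropped out.

Until I have that result, both time points get analysed with no α4β7 gate.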